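A blank gel lane, from a reaction lacking a carrier protein, seems to show that the carrier hands ubiquitin to the enzyme HUWE1. Yet limited evidence shows truncated HUWE1 making product, by an unknown route, with a carrier that cannot be loaded. Leaving a component out tests all its properties together.

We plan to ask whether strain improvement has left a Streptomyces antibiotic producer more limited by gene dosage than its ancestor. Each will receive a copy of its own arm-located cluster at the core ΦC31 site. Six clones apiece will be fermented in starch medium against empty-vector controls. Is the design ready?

The empty vector resembles the blank lane: it withholds several things, and invites us to credit one. As the carrier brings presence along with chemistry, the cluster brings a new location along with dosage. If the backgrounds respond differently to location, we would wrongly infer that breeding had shifted the bottleneck.

Relocating one copy can match having two, probably through context, or can add nothing. Laboratories disagree, so test both backgrounds. In each, delete the native cluster, confirm that production ceases, and integrate one working copy at ΦC31. Verify number and position, then ferment several clones alongside the original groups. Judge dosage by how far each two-copy strain exceeds its own relocated single-copy counterpart.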